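When two functions rely on the same part, disabling that part for the sake of one often disables both. The intended function then takes all the blame.

The gene regulator YAP illustrates this. Its S94A mutation is used to ask whether a response needs the partner protein TEAD, but it also loosens association with another partner, SRF. In mammary cells, the mutation abolishes responses that removing TEAD actually increases.

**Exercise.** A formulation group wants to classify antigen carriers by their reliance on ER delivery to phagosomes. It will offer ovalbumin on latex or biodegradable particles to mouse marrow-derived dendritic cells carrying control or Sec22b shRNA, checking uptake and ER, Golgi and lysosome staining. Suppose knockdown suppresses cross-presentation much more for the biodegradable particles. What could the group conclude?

**Solution.** The classification equates needing a protein with needing one of its activities. The hairpin occupies the place of S94A, and ER delivery that of TEAD. Like SRF, something else may be affected, so the biodegradable carrier could be wrongly classed as more ER-dependent.

Analogy can't identify that something, but imaging suggests a candidate. Storage endosomes containing IRAP and syntaxin 6 can nearly disappear after Sec22b knockdown, even with normal ER and lysosome markers. IRAP loss by itself makes phagosomes mature sooner and impairs cross-presentation, and a carrier might be especially sensitive to that.

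Before classifying, measure both markers against residual Sec22b in individual cells. If they are depleted, test both carriers in IRAP-knockout cells, where ER proteins still reach phagosomes. Because the endosome evidence rests on one hairpin, also check that shRNA-resistant Sec22b restores endosomes and presentation.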